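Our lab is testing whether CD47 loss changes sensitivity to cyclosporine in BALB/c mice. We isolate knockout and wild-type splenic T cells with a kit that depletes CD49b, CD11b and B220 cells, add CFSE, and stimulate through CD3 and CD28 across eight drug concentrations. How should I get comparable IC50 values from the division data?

Normally you would fit division among all live cells, but that can include immature NK cells, which lack your kit's three targets. In CD47 knockouts they can be both more numerous and more proliferative, potentially shifting your curve.

Stain both genotypes before labeling and at readout for CD3, CD4, CD8, NKp46 and CD122. The last two replace NK1.1, which does not work in BALB/c. Quantify CD3−CD4−CD8− NK-lineage cells, equalize CD3+ input, and fit division within NKp46-negative CD4+ and CD8+ cells. The limited evidence comes from C57BL/6, so let your own staining establish the carryover.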